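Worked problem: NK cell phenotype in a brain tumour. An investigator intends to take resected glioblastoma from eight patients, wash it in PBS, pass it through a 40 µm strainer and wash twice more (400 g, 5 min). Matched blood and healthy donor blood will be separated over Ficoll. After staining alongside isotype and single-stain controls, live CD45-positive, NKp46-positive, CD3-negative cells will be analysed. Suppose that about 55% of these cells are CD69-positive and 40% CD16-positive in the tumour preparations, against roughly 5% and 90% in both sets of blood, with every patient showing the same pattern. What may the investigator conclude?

Let's first ask whether we are just looking at blood trapped in a vascular tumour. Washing won't remove all of it, but matched blood NK cells are only 5% CD69-positive, so they cannot supply a population that is 55% positive. Even if every CD16-positive cell came from blood, we could attribute at most 40/90, or about 45%, to contamination. Any admixture pulls our numbers towards blood values, making the true difference larger.

Could preparation create the difference? Only blood sees Ficoll, and handling can cause some CD16 shedding. But we need shifts of fifty percentage points, and brief straining and washing involve neither enzymes nor a warm incubation for making new CD69. With prompt processing, that is unlikely. Passing blood through the same steps would check it.

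We can conclude that NK cells recovered from these glioblastomas consistently differ from circulating cells, with more expressing CD69 and fewer expressing CD16. Since patient blood resembles healthy blood, the difference in these markers is local. We cannot yet say whether it reflects activation, tissue residency or recruitment of CD56-bright cells, or whether killing is impaired. Those questions need CD56, CD49a and CD103 staining and a functional assay.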